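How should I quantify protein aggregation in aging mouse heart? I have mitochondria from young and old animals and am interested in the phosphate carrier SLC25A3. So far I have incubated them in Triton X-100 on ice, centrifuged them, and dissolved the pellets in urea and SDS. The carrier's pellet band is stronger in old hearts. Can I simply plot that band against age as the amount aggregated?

Sonicate half of each Triton lysate before you centrifuge it, and carry the untouched half alongside. Your carrier crosses the membrane several times, and older mitochondria might simply release it less readily into detergent. That would darken the band without any resistant aggregate. Sonicating the pellet in urea afterward cannot help, because the fractions have already been separated.

Match samples at about 1 mg/mL and reserve some input. Try eight 5-second bursts on ice, then spin both halves for 20 minutes at 20,000 × g and 4°C. Rinse pellets twice in PBS and mix for an hour in one lysate volume of buffered 8 M urea with 1% SDS. Load equal volumes and plot pellet/(pellet + supernatant), showing total carrier separately.

The supporting evidence is limited and comes from cell lysates, so check the settings in heart. Add bursts until the share levels off, with SOD2 and VDAC extracted and a known aggregate still pelleting. An age difference that remains supports aggregation. One that vanishes should be described as detergent-insoluble but sonication-sensitive, which leaves the carrier's folding an open question.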